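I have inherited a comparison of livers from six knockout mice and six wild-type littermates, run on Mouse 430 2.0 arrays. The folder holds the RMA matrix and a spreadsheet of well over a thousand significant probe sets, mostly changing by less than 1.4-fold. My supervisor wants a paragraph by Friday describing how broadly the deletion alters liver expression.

Most of that list could be intensity-dependent skew that survived RMA. Before writing, I'll plot the log2 genotype difference against mean intensity and see whether the hits follow a bend.

If so, I need one invariant set for all twelve arrays. Four equal prunings of non-control rows with the highest rank variance, re-ranking within arrays each time, will leave 5,000. Using these alone protects real regulation. Taking r as each row's 25%-trimmed mean, I'll fit each array's x − r against (x + r)/2 by lowess (span 0.25), subtract that fit from all rows, and retest.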